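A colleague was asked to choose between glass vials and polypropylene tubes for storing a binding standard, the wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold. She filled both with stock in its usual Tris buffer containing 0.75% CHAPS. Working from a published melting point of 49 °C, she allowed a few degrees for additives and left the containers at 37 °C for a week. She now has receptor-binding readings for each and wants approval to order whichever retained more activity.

The order should wait, because these readings may not reflect storage of folded protein. At this CHAPS concentration the melting midpoint is around 37 °C, some 12 °C under the detergent-free figure she borrowed. About half her standard would have been unfolded on reaching temperature. Her ranking could mainly show how each surface treats unfolded protein, which is scarce in a refrigerator.

She should repeat the comparison near 25 °C, after confirming that setting with a tryptophan fluorescence melt of the actual stock from 20 to 95 °C. The midpoint is where the first transition in barycentric mean wavelength is steepest. Her hold belongs 10–12 °C lower, and before the transition begins. She can then assay both containers on days 0, 1, 3 and 7 against a −70 °C reference, continuing longer if they are indistinguishable. Clear solutions would not rescue the first attempt, since binding can fade well before aggregates appear.

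She should also melt a detergent-free control, because pH or salt might explain part of the gap. The shift cannot be assumed for other standards, as detergent effects differ in both size and direction.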